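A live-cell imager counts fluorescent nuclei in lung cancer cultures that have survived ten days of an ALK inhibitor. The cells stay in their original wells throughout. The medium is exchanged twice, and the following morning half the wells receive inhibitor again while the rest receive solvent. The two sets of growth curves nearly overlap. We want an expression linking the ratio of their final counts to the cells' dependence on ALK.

The solvent wells have had only one night off drug, which may leave ALK suppressed.

Let N be the final count with ALK active. Full treatment gives vN, where v is the relative viability we want. If lingering inhibition reduces the solvent count by a fraction b, those wells give (1 − b)N. The observed ratio is therefore v/(1 − b). Hypothetically, v = 0.6 and b = 0.25 would give 0.8. If suppression persists completely, the curves overlap whatever v is. Growth-rate correction inherits the same control.

One ratio cannot determine two unknowns, so we need independent evidence that b is negligible. Measure r, phospho-ALK divided by total ALK, in sister wells at dosing and readout. Subtracting the on-drug floor and scaling to untreated parental cells gives:

Recovery = (r_washed − r_on-drug)/(r_parental − r_on-drug).

Recovery has no established conversion to b, so it cannot correct the counts. Instead, sample over about two weeks and rechallenge as soon as it approaches one, because further delay lets tolerance reverse. Report change from starting counts too.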